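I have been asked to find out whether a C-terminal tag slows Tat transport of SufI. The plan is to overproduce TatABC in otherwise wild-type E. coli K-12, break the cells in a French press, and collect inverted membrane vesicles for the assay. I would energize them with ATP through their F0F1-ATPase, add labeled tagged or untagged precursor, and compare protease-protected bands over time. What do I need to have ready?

My first thought is whether I need purified MPIase. When E. coli TatABC and F0F1 are rebuilt into proteoliposomes from octyl glucoside, the vesicles have too little of that glycolipid and transport essentially nothing until it is added.

My membranes, though, go from the press to the assay without ever being dissolved. The strain is wild type apart from TatABC overproduction, so it has its native cdsA. These vesicles carry their own MPIase, and the ordinary assay is the right one.

I need both labeled precursors, 1 mM ATP, 1 mM MgSO4 and a regenerating system. I will incubate at 37°C, take samples up to 45 minutes, and digest each with 0.5 mg/mL proteinase K for 20 minutes at 25°C. My controls will be a twin-lysine signal, a protonophore, vesicles without TatABC and a digestion with detergent. Transport into inverted vesicles is low, so I will allow for a long exposure and express all protected SufI as a fraction of input.

I will make one batch of vesicles, leave it unsupplemented, and run the two substrates side by side.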